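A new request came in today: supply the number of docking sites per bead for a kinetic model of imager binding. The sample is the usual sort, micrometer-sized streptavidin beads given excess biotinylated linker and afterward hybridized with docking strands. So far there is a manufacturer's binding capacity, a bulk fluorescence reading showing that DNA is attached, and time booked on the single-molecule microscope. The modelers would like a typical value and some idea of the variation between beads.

Neither existing number tells me what imagers can reach. Such beads may offer a few hundred sites despite a capacity of hundreds of thousands. That is known for only one product, so I need my own count.

TIRF would miss most of each bead, so I need HILO and astigmatic detection. I will aim for n = k_on × c × t near one, starting with 500 pM, 30 minutes and 100 ms frames, and using less imager if spots collide.

Simultaneous binding would spoil dark-time analysis. Instead I will find beads by autofluorescence, extract well-shaped DBSCAN clouds, and combine consecutive localizations into events unless they lie farther apart than the mean lateral uncertainty. Some sites fire twice and others never, so I will simulate event totals against site number with our imager's kinetics and invert bead by bead. The result should be near events/n.

My checks are a halved movie, another concentration and noncomplementary beads. None would expose a slower true on-rate, so the modelers must keep my assumed origami value. They get the distribution of origami-equivalent accessible sites, plus the fraction of beads resembling background.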